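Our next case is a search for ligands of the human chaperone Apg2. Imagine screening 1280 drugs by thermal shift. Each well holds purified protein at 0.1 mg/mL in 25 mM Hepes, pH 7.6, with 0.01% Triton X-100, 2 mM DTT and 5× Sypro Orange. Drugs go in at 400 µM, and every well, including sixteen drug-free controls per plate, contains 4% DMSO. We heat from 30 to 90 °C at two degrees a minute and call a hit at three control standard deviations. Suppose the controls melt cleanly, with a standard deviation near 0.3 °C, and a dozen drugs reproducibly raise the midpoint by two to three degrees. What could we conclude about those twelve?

Your shifts are roughly seven to ten control standard deviations and they reproduce, so chance is a poor explanation. The question is whether something other than an interaction with Apg2 could produce them.

DMSO at 4% may well move the protein's midpoint a little, but it does so in the controls too, and their clean melts show that Apg2 remains folded and well behaved. To create these hits, the solvent would have to differ between wells by something like whole percentage points, far beyond normal dispensing error.

The other consideration is the high drug concentration. An acid or base at 400 µM moves 25 mM Hepes by only a few hundredths of a pH unit, too little to matter. Some drugs can aggregate, fluoresce or interact with the dye at that level, although the Triton discourages aggregation, and such effects usually show up as high starting fluorescence or distorted curves. An individual hit could fail that way, which its raw trace and a protein-free well would help reveal, but it is unlikely to explain the set.

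You can conclude that the twelve raise Apg2's apparent thermal stability under these conditions, most likely by binding the folded protein, and are reasonable candidate ligands. With 400 µM drug against roughly 1 µM protein, binding could be weak, and the shifts do not give you affinity, site, selectivity or an effect on chaperone activity. Take them forward to concentration series, an independent binding measurement and a functional assay such as Hsc70 nucleotide exchange.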